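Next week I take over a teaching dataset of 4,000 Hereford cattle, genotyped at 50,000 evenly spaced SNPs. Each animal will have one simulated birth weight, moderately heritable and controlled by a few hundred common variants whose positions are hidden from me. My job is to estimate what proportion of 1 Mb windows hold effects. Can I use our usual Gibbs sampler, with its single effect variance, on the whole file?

Yes. This model badly overstates the proportion in simulated cattle when there are around 150 SNPs per record. My whole file has only 12.5 per record, and for this kind of trait and sample size the model recovers the proportion. Removing markers is unnecessary.

I will keep the single variance, since separate window variances would leave the answer near my initial guess. Each SNP in an included window of m markers gets probability 10/m, up to one. I will run all 50,000 SNPs from 0.04 and 0.4, check convergence, and report the estimate directly.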